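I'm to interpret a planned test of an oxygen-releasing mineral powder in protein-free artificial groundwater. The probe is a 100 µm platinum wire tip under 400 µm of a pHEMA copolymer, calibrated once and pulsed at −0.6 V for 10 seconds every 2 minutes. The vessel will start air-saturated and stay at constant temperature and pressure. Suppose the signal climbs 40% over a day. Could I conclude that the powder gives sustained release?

People will ask about air leaking in, but air can't push this water above the air saturation at which it starts. I'm more bothered that a single calibration has to survive 720 rounds of electrolysis. An instrument that is slightly altered by each use carries a running tally of those uses in its output. On a regular schedule, that tally is hard to tell from a steady process in the sample.

Here the steady process would be oxygen release, and the tally could point the same way. Platinum microelectrodes under thick pHEMA gain roughly 65% in current magnitude over a day of 2-minute pulsing, compared with about 3% on hourly pulsing. Attack on the polymer by reactive intermediates is a possible, unproven explanation. My coating, potential and pulse length differ, so I can't subtract those figures. Still, I might be crediting an inert powder with the entire 40%, and the climb alone wouldn't establish release.

I need to choose the interval by how many pulses the probe tolerates, as well as letting oxygen diffuse back. Beforehand, I'll run three probes every 2 minutes and three hourly for a day in powder-free, air-saturated groundwater. A climb mainly in the fast group would implicate pulsing. If the hourly group holds steady, I'll test the powder hourly, and accept a rise only if it clearly exceeds any change between air-saturated calibrations before and after.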